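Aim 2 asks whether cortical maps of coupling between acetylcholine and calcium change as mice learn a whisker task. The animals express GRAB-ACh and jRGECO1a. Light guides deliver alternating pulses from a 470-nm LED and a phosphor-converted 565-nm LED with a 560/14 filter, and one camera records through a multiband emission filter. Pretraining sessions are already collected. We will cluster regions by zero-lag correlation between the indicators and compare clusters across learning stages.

The phosphor-converted LED has only a bandpass to stop its secondary peak near 425 nm. Escaping violet light would excite GRAB-ACh during red frames, potentially inflating the correlations being clustered. Subtracting red from green would not fix this.

Before mapping, we will add a 450-nm longpass to that LED's path and image a green-only mouse with and without it, because the leak's size is not established. If the signal drops beyond normal transmission loss, we will replace the pretraining recordings. Only verified clean red frames will enter unmixing and clustering.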